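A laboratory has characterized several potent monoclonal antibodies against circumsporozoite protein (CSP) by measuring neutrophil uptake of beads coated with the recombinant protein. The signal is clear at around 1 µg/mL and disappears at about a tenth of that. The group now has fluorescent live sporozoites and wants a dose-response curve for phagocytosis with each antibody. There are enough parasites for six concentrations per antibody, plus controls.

**1. All the dosing information comes from beads. Why does that matter?**

Beads can greatly understate potency. A strong antibody may drive sporozoite uptake at a few ng/mL, tenfold or more below the bead detection floor. Reusing the bead range could therefore miss the rising part of the curve, and µg/mL doses can kill parasites directly. Dense native CSP may engage antibody better, although that explanation is unproven.

**2. How should the first plate be set up?**

Put the highest dose near where the bead signal vanishes, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Incubate about 10,000 sporozoites per well with antibody for 25 minutes at 37°C. Add as many neutrophils, centrifuge them together, and incubate for 25 minutes more. Hold volume, parasite count and parasite source constant.

**3. How can the group tell whether the range was right?**

The series is extrapolated from thin evidence, so compare every dose with no-antibody wells. Uniformly high uptake calls for further dilution. Uptake still climbing at the top calls for higher doses, with viability checked without neutrophils.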